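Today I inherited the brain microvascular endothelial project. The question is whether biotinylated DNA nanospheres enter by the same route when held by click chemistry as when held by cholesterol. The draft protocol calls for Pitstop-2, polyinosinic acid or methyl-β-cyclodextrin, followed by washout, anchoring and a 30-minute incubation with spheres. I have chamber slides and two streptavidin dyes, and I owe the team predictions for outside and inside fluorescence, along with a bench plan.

What reaches the inside depends first on what sticks, and I can't assume these drugs spare sticking with either anchor. Spheres also keep arriving from the medium, so a loss inside needn't reappear outside. I'll predict both signals below vehicle, with no figure for the surface decrease. Internal fluorescence alone could exaggerate the block.

First comes a dose series, scored for binding and cell health. Pitstop-2 leaves little room, as 10 µM may be workable while 20 µM can stress cells and disturb attachment.

Next I'll fix the buffer and the order of treatments, since either could change binding. A fluorescent complementary strand will show whether pretreated cells load fewer anchors.

For staining, I'll fix the cells, saturate outside biotin with the first streptavidin, permeabilise, and add the second. One chamber stays unpermeabilised and should be nearly blank in the second colour.

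The dyes have different scales, so each gets its own reference. From background-subtracted values per cell, I'll compute S = treated surface / vehicle surface and I = treated internal / vehicle internal, separately for each anchor.

The main decision follows. When I sits well under S, entry has probably suffered as well. When they sink together, I can't exclude attachment as the whole explanation.

Dividing I by S won't settle it, because extra binding tends to buy less than proportional uptake. I'll titrate spheres on vehicle cells, plot inside against outside, and see whether the inhibited points lie beneath the curve.

Finally, I'll compare the two chemistries, include unanchored spheres, and assay binding at 4 °C. A cyclodextrin effect mostly confined to cholesterol would make me suspect the anchoring before proposing a different route.

I should tell the team that the prediction has a small evidence base, the reason for lost binding is unresolved, and several controls are logical but untested.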